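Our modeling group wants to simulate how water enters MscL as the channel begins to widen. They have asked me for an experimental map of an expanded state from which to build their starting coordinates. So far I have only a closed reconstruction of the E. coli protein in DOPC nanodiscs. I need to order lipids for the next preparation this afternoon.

Their simulation depends on my trapping the right state. Thin DMPC looks suitable for a flattening channel, but bulk thickness misleads in discs, and it leaves MscL closed. I will order long, saturated DSPC. I will mix channel, MSP1D1 and lipid at a 1:1:80 molar ratio at room temperature, well below its 55 °C transition, and remove detergent at 4 °C. The mechanism is uncertain, so I will image only after DEER distances reproducibly depart from a DOPC control. The modelers should expect helix positions without side chains.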